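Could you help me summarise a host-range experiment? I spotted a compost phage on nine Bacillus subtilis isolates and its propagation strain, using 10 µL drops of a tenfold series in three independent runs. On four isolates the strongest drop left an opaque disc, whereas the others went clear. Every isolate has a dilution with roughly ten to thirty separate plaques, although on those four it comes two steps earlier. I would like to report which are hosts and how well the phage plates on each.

You can report all nine as hosts using the plates you already have. Opaque discs cause trouble when they disappear on dilution without ever breaking into plaques. In that event, a spot test cannot tell replication from effects such as lysis from without, and you would need to look for a titre increase in broth. Your four opaque isolates do yield separate plaques, so the phage has completed repeated infection cycles on them and that extra work is not needed.

Start by calculating the titre on each lawn as the plaque count divided by the product of the drop volume, 0.01 mL, and the dilution expressed as a fraction. Next, divide that titre by the titre on the propagation strain from the same run. This gives the efficiency of plating. Finally, present the mean and spread of your three runs, with a note on spot appearance.

Similar counts appearing two tenfold steps earlier mean that those four isolates plate the phage about a hundred times less efficiently than the others. Describe them as hosts with reduced plating efficiency.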